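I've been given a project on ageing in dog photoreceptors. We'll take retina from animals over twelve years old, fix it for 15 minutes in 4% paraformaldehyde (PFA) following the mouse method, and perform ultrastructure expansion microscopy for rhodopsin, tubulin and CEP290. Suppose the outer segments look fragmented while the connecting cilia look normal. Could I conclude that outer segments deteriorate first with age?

I'd be inferring selective biological damage from a preparation that may itself be selective. Wherever material is only briefly stabilised before rough treatment, the frailest component tends to fail first. That can closely imitate a disease, with the surviving component looking like an internal control.

The mouse fixation produces exactly my supposed pattern in adult dog retina: disrupted outer segments on normal cilia. The reason is probably insufficient fixation of the stacked membranes. I could therefore blame age for damage done at my bench, and the intact cilia would be no defence.

To make the question answerable, I'll fix each eyecup in 4% PFA for 3 hours and move it to 2% PFA for 24 hours. Outer segments hold together better that way, the tissue still expands about fourfold, and CEP290 stays where it belongs. I'll keep the 90-minute denaturation at 95°C and process young adults identically. I'll attribute fragmentation to age only if it is greater in old dogs after this long fixation and also appears in their unexpanded sections.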